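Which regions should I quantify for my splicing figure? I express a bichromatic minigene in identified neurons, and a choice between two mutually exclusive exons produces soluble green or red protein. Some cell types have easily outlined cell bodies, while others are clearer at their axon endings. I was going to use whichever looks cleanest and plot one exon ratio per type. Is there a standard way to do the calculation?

Pick one compartment and use it for every cell type in the comparison. Even soluble fluorophores need not give the same ratio throughout a neuron. Terminals of larval fly motor neurons can exaggerate the preference seen in their somata, so mixing regions could create a difference between types that splice identically.

For the calculation, build the reciprocal reporter too, and keep the imaging settings constant. Call your exons A and B. Measure R1 = red/green with B encoded as red, and R2 = green/red with B encoded as green. Plot sqrt(R1 × R2), the calibrated B:A reporter ratio, in separate panels for somata and terminals. The relative detection efficiency of red is sqrt(R1/R2), which should be similar across types.

Wherever both regions are measurable, get D = log2(terminal R/somatic R) for each construct, with animals as replicates. Matching signs suggest that the shift follows the exon, and opposite signs point to color. Try sparser labeling as well, because light from neighboring somata can fool both constructs.

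Expect the same exon to win, by a larger margin in terminals, but use a two-sided test. The pattern is known from just one gene, and there is no established factor for converting between compartments.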